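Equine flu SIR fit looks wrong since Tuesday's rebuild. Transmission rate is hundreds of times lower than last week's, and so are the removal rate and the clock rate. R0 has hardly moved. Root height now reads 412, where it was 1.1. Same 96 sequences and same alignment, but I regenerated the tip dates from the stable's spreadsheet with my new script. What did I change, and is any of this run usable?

Your new script almost certainly wrote the tip dates in days instead of decimal years. A root height of 412 days is 1.13 years, matching last week's. Rates per day are about 365 times smaller, while R0 is a ratio of rates, so the units cancel.

1. Compare the dates in the two XML files. Values around 45,000 are spreadsheet serial dates, around 20,000 suggest days since 1970, and small integers suggest days since the first sample.
2. Plot new dates against old. A straight line with slope about 365 confirms a pure unit change. Stray points indicate parsing errors, such as swapped days and months.
3. Check everything with time units, including the clock, transmission, removal and sampling priors, the origin, and any bounds or fixed values.

If the dates line up, the chain converged and the priors are effectively uninformative on both scales, the run is usable provisionally. Multiply rates by 365.25, divide times by the same, and compare with last week's. However, priors written for years now mean something different, so I wouldn't report it.

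For the final version, convert the dates with lubridate's decimal_date and rerun, or keep last week's run if the underlying dates are unchanged. Have the script print the earliest date, latest date and span each time.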